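At pH 3, the herbicide saflufenacil inhibits yeast that relies on a plant enzyme more strongly than at pH 6, probably because more gets inside. Carfentrazone behaves the opposite way. Test both on one medium, and a susceptible enzyme may appear to withstand one of them.

Buffer choice also creates false resistance with APE1, which cuts DNA at missing bases. Sites bearing a peptide survive its usual buffer, yet slowly yield in low magnesium at mildly acidic pH, for reasons unknown. The common pattern is that a fixed recipe hides activity whose optimum lies elsewhere.

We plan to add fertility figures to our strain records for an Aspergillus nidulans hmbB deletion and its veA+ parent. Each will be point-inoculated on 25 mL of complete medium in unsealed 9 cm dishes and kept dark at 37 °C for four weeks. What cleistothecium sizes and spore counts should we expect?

Here the fixed recipe is the plate format, which suits only the parent. Expect it to make bodies of 180–300 µm holding 100,000 spores or more. The mutant will mostly give barren miniatures, or bodies near 90 µm with about 100 spores, and our records would wrongly present that as its limit. Taping is no improvement. It reaches normal size on deep, unsealed agar, probably because oxygen is then only partly restricted.

1. Add plates containing 40–45 mL, left unsealed, and a taped set for comparison.
2. Search the colony perimeter for the few mutant bodies of about 200 µm, and score them separately.
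3. Keep the four-week harvest, expecting around 10,000 spores each. Six weeks gives roughly tenfold more, but essentially none alive.
4. Enter agar volume, closure, age and sampling position beside each figure.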